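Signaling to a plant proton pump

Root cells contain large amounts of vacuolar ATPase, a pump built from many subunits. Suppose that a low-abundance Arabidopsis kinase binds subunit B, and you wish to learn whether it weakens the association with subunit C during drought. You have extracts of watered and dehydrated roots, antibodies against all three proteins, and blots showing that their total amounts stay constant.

The bait determines which pumps you examine. An antibody against B collects them indiscriminately. If one pump in a hundred carries the kinase, and half of those shed C, the signal falls by half a percent, far below what a blot resolves.

Precipitate the kinase instead, using an antibody that recognizes it regardless of activation. The same event now halves the C/B ratio. Measure C/B and B/kinase in each eluate. A decline in the former with no change in the latter indicates altered composition, whereas proportional loss of B and C indicates reduced binding.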